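What am I actually subtracting when I subtract a control? I've been reading about permanently marking pain-responsive neurons in mice. Saline-injected animals still get held and pricked, and if the marking drug follows too soon, those experiences label neurons in the same region. Pain then stands out less.

My other reading concerned a kinase inhibitor's supposedly harmless chemical twin. In some leukaemia lines the twin, inexplicably, kills more cells than the drug, so it is useless as background. Both comparisons take away a real effect while appearing to take away nothing.

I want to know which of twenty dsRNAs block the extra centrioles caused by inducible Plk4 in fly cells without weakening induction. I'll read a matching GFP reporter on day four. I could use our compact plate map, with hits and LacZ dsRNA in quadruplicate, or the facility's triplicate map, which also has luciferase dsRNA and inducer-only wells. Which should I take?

The compact map rests everything on one treated reference, whose own effect would be silently deducted from every hit. LacZ is my needle prick, or my chemical twin. If it lowers GFP, I'll underestimate each loss of expression, and may credit a gene with building centrioles when its knockdown only reduces Plk4 production. A fourth replicate would just repeat the bias.

I'll take the facility's map. A non-targeting dsRNA can depress a reporter, possibly through just one off-target, although the evidence is too slight to say whether ours does. I'll express both controls' per-cell brightness relative to inducer-only wells, over independent runs. If LacZ alone is low, I'll provisionally multiply each hit-to-LacZ ratio by that fraction, then retest retained hits against the validated control for both GFP and centriole number.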